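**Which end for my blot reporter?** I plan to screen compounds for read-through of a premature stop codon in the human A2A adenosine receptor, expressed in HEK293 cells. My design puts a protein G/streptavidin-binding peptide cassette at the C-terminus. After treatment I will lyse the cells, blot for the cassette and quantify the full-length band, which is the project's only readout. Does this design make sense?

**Best answer:** Yes, it does. That placement causes trouble when A2A has to signal. In stable HEK293 lines, the tail-tagged receptor takes roughly 20 to 30 times as much agonist to give half-maximal cAMP as the N-terminally tagged one, despite tight antagonist binding and a similar maximum. You are measuring only how much full-length protein is made, so potency never enters your result. Your tag also has to lie after the premature stop to report read-through, whereas an N-terminal tag would label the truncated product too. Keep the cassette at the C-terminus and run your blots.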